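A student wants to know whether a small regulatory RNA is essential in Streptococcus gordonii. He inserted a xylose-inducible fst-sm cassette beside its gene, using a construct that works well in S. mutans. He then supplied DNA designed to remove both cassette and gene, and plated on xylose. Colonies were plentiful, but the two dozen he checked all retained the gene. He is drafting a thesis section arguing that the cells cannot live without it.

1. Does this show essentiality? No. If selection failed and replacement occurs once per thousand cells, two dozen picks would usually miss a viable deletion.

2. Why might a proven cassette fail? One repressor residue can matter a thousandfold. XylR(A7S) and XylR(A7T) perform alike in S. mutans, yet A7S barely selects in S. gordonii.

3. What should he do first? He should sequence his cassette and compare variants, including A7T, in his strain at this locus, since strains and sites can differ. Once xylose cuts CFU/mL at least a thousandfold and uninduced growth is normal, he can repeat the deletion.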